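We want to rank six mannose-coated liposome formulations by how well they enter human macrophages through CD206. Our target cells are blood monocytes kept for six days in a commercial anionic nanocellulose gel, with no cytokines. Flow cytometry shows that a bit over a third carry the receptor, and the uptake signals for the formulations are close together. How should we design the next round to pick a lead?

Cytokine-free CD206 induction depends strongly on which anionic group the cellulose carries. Yours is probably carboxylate, and phosphate could roughly double your receptor-positive fraction, so fix that before ranking liposomes. Switch to 0.5% phosphorylated nanofibrils. Keep them nearly undiluted by adding one volume of 10× PBS to 19 of gel, then one volume of concentrated cells to 20 of the mixture. Evidence is limited, so confirm day-six CD206 for each donor. Then compare uptake with and without a competitor such as mannan, because staining alone cannot show receptor-mediated entry.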